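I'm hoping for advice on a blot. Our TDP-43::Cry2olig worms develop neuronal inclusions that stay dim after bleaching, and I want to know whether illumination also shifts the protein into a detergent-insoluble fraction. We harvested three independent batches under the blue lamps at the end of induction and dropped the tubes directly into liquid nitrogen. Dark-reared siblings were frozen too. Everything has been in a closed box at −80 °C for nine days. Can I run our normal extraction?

Yes, go ahead. Time away from the light is a concern in living worms, whose inclusions can look immobile six hours into darkness but vanish at around twelve, with the signal later mostly nuclear. Labs see differing persistence, so measure that lifetime and harvest within it if you ever introduce a delay. Your animals went straight from illumination into nitrogen, so their cells had no opportunity to clear anything.

1. Grind the frozen pellets and lyse them in cold RIPA buffer with protease inhibitors, handling all samples alike.
2. Remove carcass debris with a gentle spin, equalize total protein, and save an input aliquot.
3. Spin at about 100,000 × g for 30 minutes at 4 °C and keep the supernatant.
4. Wash the pellet, spin again, and dissolve it in your urea buffer.
5. Blot both fractions for TDP-43 within the linear detection range.
6. Correct for the proportions loaded and calculate pellet / (pellet + supernatant).

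Compare illuminated and dark samples within each batch. A consistent increase supports light-induced detergent insolubility, which bleaching alone could not establish.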